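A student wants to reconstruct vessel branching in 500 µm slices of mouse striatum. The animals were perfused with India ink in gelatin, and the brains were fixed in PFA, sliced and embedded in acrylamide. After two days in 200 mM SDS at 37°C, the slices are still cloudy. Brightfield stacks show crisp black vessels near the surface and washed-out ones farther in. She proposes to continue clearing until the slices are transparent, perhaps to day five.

Begin with how the image forms. A vessel is visible because its contents absorb light, and scattering in the overlying tissue weakens that contrast. Roughly, C(z) = C₀ exp(−µz), where C₀ is contrast without scattering, µ is the effective scattering coefficient and z is depth. Setting C to C₀/2 gives a half-contrast depth of ln(2)/µ. Removing lipid lowers µ, so clearing helps provided that the label survives.

That condition can fail in immunostaining. In this bath, antibody labeling tends to be best at one to two days and shallower at three, probably as epitopes deteriorate. Not every lab sees this, so anyone using antibodies should compare depth profiles across those times.

These vessels, however, contain carbon particles delivered through the circulation. Nothing has to diffuse inward or recognize a protein, and SDS does not bleach carbon. C₀ should hold steady while µ falls.

Her proposal is therefore sound. She should clear until transparent, wash, mount in index-matching medium and check that fine branches can be followed through the whole stack.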